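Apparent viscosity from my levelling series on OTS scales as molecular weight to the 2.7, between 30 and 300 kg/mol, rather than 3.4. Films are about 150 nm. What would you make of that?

My best bet is slip. Melts such as polystyrene can slip on OTS, and slip length rises with molecular weight, so a no-slip fit increasingly underestimates the viscosity of longer chains. For weak slip, the apparent viscosity is the true value divided by (1 + 3b/h), where b is slip length and h is thickness. Your exponent implies a fivefold shortfall across the decade, requiring b of at least 200 nm at the top end, which is plausible.

Don't correct using dewetting slip lengths, which can be far larger, probably because slow levelling leaves some chains adsorbed. For polystyrene levelling on amorphous fluoropolymer, b plateaus around 300 nm above roughly 100 kg/mol. OTS may differ, but any plateau would restore the 3.4 slope while leaving viscosities too low.

Next, your lowest weight is near the entanglement crossover for polystyrene or PMMA, which can flatten the slope. Refit without it and see whether the exponent rises, though a slip plateau would also do that. The longest chains may also not have reached steady viscous flow. Check that their profiles collapse with the fourth root of time, and pre-anneal longer or fit later times if the apparent viscosity drifts. Confinement is unlikely at 150 nm.

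The clearest test is to level the 300 kg/mol polymer on cleaned silicon and OTS side by side. Faster levelling on OTS points to slip. In that case, take viscosity from the silicon and fit b on OTS for each weight, using a model that allows strong slip if the profiles still won't collapse. If the two match, check the molecular weights and any temperature shift factors, then compare with bulk rheometry.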